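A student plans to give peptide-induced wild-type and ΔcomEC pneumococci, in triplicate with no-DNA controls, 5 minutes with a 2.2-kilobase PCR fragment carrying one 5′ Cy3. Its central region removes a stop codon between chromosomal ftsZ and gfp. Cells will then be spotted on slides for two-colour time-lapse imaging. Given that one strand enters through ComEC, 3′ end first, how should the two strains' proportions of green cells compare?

The detail to notice is the position of the Cy3. A bulky dye could plausibly hinder passage through ComEC, but this one sits at a 5′ end, and import runs 3′ end first. On the labelled strand the dye therefore arrives last, roughly a kilobase behind the sequence that removes the stop codon. Even if it stalled at the pore or was cut away, the correction and plenty of flanking homology would already be inside. The complementary strand carries no dye and can also supply the correction. A single terminal label should therefore have little effect on transformation.

Five minutes is also long enough. At roughly 100 nucleotides per second, importing the whole fragment takes about 20 to 30 seconds.

**The wild type should give a clear fraction of green cells, while ΔcomEC should give essentially none**, matching the no-DNA controls. In the wild type, the imported strand recombines at the ftsZ locus, and fluorescence emerges at division sites during the time-lapse, once the corrected sequence is expressed and GFP has matured. The exact percentage will depend on DNA concentration, the level of competence and mismatch repair.

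The mutant can still bind DNA through its pilus and ComEA, so both strains may show Cy3 spots. Without ComEC, however, no strand reaches the cytoplasm, the stop codon remains, and those cells do not turn green.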